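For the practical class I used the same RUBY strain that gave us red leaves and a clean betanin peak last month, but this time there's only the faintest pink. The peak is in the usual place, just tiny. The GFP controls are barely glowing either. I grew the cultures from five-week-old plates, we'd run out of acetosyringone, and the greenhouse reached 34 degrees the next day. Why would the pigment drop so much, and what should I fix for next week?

Most likely the Agrobacterium delivered very little T-DNA. Weak GFP points to a problem shared by both constructs, and the small peak in the right place shows that the RUBY pathway still works. All three changes could have contributed, and I'd rank and fix them in this order:

1. The heat is my main suspect. T-DNA transfer falls sharply above about 28 degrees, and your hot day came just when it should have been happening. Keep plants at 20 to 24 degrees, especially for the first two or three days. An indoor shelf with lights will do.
2. Old plates can give sluggish cultures and poorer infection. Restreak both strains from glycerol stocks onto selective plates now, allow two to three days at 28 degrees, and grow fresh overnight cultures for the infiltration.
3. Leaving out acetosyringone weakens virulence gene induction, although N. benthamiana often tolerates that when everything else is right. Order or borrow some, and resuspend the cells at an OD600 of about 0.5 in 10 mM MES at pH 5.6, 10 mM magnesium chloride and 150 to 200 micromolar acetosyringone. Leave them for two to three hours at room temperature. Freezing aliquots of a 100 mM stock in DMSO will cover future classes.

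Fix all three together, and use well-watered plants about four to five weeks old, ideally ones that missed the heat. Choose young, expanded leaves, and include p19 if you did last month.

If time allows, infiltrate a couple of plants as soon as the fresh cultures are ready. You should see GFP and some pink within two to three days, with strong red by about day five. Adding a patch from the old plates without acetosyringone will also narrow down the cause: if it turns red in the cool, heat was probably to blame. If even the fresh preparation stays faint, try another batch of plants and fresh buffer. Keep any good test plants as demonstration material, and freeze a few red leaves so the students have something to extract regardless.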